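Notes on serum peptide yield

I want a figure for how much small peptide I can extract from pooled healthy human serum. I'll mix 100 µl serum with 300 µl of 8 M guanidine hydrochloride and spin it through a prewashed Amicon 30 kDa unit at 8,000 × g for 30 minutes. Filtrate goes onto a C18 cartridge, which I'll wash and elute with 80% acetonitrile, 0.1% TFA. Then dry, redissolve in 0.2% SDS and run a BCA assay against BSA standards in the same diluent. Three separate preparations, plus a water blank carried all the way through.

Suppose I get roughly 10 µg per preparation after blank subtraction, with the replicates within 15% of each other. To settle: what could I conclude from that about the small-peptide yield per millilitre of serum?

A 100 µl portion of serum contains roughly 7 mg of protein, so 10 µg is about 0.14% of the input. Since BCA responds to proteins and peptides alike, very little protein in the filtrate could account for the entire result.

Guanidine, at 6 M after mixing, releases peptides from carriers, but it also dismantles lipoproteins and other complexes. The sample holds roughly 15 to 20 µg of C apolipoproteins at 7 to 9 kDa, tens of micrograms each of apolipoprotein A-II and transthyretin subunits, and over 100 µg of apolipoprotein A-I at 28 kDa. Unfolding enlarges these chains and hinders passage, but a 30 kDa membrane has a broad cutoff, and the smallest should pass appreciably. Even 0.1% albumin leakage would add about 4 µg. Much of this material will bind C18, elute in 80% acetonitrile and dissolve in SDS.

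Reagent interference is a much smaller concern. Prewashing removes membrane glycerol, C18 removes guanidine, the standards match the SDS, and the blank covers residual background. However, a water blank cannot reveal protein passage, and agreement within 15% is equally consistent with reproducible leakage.

The result therefore means about 100 µg of BSA-equivalent, filterable, C18-recovered material per millilitre of serum. It cannot be reported as small-peptide yield, which is probably considerably lower because intact small proteins supply much or most of the signal. Running the eluate on a silver-stained Tricine gel or by undigested LC-MS would show its composition. A peptide figure requires isolating a defined size fraction, for example by size exclusion, and quantifying that.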